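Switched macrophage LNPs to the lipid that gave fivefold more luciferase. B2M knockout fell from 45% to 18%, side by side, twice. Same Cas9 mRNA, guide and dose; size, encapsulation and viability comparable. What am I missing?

Most likely the new lipid is better at delivering luciferase but worse at delivering Cas9 mRNA and guide together. Cas9 mRNA is over twice as long, and the guide has to survive until the protein appears. Total encapsulation won't tell you whether both are present and intact.

The other good candidate is innate sensing. The new lipid combined with your editing RNAs could trigger interferon and suppress translation without killing the macrophages. Timing may contribute too, if you measured luciferase at one early peak.

I'd compare both lipids in one experiment, with a Cas9 western at about 6 and 24 hours and IFIT1 or ISG15 qPCR. Also package mRNA and guide separately in each lipid and dose all four pairings, reading B2M at five to seven days.

If supplying guide in the old lipid rescues knockout, try a more heavily modified guide or raise its share to 1:2 mRNA to guide by weight. If Cas9 is low and interferon genes are high, use low-dsRNA, N1-methylpseudouridine mRNA and synthetic guide. If Cas9 is low without that response, retune the lipid-to-RNA ratio and try a fresh lipid lot, since reactive impurities hit long mRNAs harder.

Meanwhile, go back to the old lipid, as two side-by-side results are enough to act on. Rank future candidates directly on B2M knockout.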